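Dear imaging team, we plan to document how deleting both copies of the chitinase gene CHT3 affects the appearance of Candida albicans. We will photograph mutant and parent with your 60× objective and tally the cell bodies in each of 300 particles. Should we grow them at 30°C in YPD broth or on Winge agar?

A tally of particles can conceal how many units each contains, much as overlapping groups of neural responses probably merge and hide some of the variables encoded. For that to mislead, the members must go unresolved.

It happens when this mutant is counted by plating or cytometry after growth in YPD at 30°C or 37°C, because each chain scores once. Those users need Winge agar at 30°C, where the defect isn't evident, with 24 hours' growth, a 14-hour restreak and direct harvest into PBS.

You, however, will see every cell body, and their attachment is the very result you want. Choose YPD broth, since the plates would hide the phenotype. Grow both strains side by side, mount them as usual, and report cell bodies per particle along with the medium and growth phase.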